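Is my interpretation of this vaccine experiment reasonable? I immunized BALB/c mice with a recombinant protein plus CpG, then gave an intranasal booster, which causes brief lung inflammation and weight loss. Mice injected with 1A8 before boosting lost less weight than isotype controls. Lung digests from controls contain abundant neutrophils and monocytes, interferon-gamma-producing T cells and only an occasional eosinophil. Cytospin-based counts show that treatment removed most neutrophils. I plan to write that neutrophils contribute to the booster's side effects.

The detail that matters is how few eosinophils your boosted controls have. It fits the CpG adjuvant and the interferon-gamma response, both of which indicate type 1 immunity.

I look for this whenever someone uses 1A8 in vaccinated mice. With a Th2-biased formulation, such as protein in alum, airway exposure can draw in large numbers of eosinophils. Many may be Ly6G-positive, and the antibody can then take out two populations at once. Someone in that position has to count eosinophils and, if they decrease, compare against something like anti-CCR3.

Your lungs have no sizeable eosinophil infiltrate to lose, so your interpretation is reasonable and I would not add that group.

Plot weight as a percentage of each animal's starting value, and compare treatments with an analysis that accounts for repeated measurements. Document depletion as neutrophils per lung, using total cells multiplied by the cytospin fraction, since Ly6G staining is unreliable after 1A8 injection. Put the cell composition beside the weight curves and keep your sentence as planned.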